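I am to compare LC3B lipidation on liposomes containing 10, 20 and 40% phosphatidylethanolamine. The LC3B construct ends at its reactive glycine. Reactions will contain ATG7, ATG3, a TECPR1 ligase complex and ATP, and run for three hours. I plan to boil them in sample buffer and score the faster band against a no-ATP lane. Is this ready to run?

The usual worry is unprocessed LC3B, but this construct needs no trimming. What bothers me is that mobility alone identifies my product. Whatever travels with an expected compound gets added to it. In engineered tobacco relatives, a booster enzyme raises a native compound that emerges from gas chromatography alongside taxadiene, faking a better yield.

My equivalent of the booster is ATG7. With ATP it makes soluble AMPylated LC3B, which can run with lipidated LC3B-II, so my poorest liposomes could look respectable. The no-ATP lane would lose both species and falsely reassure me.

I'll add a no-ATG3 reaction and pellet everything at 180,000 × g for 30 minutes before adding sample buffer, checking that each composition sediments. Then I'll load equal proportions of pellet and supernatant, and divide only the fast pellet band by total LC3B in both.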